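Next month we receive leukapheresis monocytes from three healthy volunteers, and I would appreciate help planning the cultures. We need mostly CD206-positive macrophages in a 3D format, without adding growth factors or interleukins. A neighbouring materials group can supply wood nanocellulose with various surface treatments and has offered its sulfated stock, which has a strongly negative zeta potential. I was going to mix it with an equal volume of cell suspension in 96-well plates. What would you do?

Ask your neighbours for phosphorylated fibrils instead, at 0.5% solids and around 0.84 mmol/g phosphate. Zeta potential will not tell you which gel works. You can expect a large majority of cells to express CD206 with phosphate, but only around a quarter with sulfate. Carboxylate falls between them.

Drop the equal-volume mixing too, because it halves the solids. My plan would be as follows.

1. Autoclave the gel for 15 minutes at 121°C.
2. Using a positive-displacement pipette, combine 1.9 mL with 100 µL of 10× PBS.
3. Work in 100 µL of concentrated monocytes, at a density chosen in a pilot.
4. Plate 40–50 µL portions and top up to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
5. Feed with 100 µL on day three, and measure viability, CD206 frequency and intensity on day six.

Experience with this system is confined to one phosphorylated material and small donor groups. Check your neighbours' preparation by giving each volunteer's cells an untreated control and a separate M-CSF/IL-4 control.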